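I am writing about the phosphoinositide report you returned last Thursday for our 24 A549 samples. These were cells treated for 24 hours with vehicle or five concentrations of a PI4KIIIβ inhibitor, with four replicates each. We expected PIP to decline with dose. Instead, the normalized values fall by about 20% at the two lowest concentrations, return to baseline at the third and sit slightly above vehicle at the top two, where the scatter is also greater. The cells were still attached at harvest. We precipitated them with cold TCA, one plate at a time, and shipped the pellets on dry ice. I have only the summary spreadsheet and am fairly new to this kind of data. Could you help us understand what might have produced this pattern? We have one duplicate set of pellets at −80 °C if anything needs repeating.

My best guess is modest inhibition, masked at higher doses by normalization, adaptation or stress. Other kinases make much of the PI4P, so 20% is plausible. I would check in this order:

1. The denominator fell. If values are normalized to PI, a 20% PI loss hides a 20% PIP loss. PI can fall in viable cells, though your inhibitor may not lower it, so compare each lipid with its own standard. If PI fell, normalize to cell counts. If those are missing or too noisy, the PIP change is undetermined.
2. Compensation or off-target effects raised PIP over 24 hours, even in attached cells. A 30 to 60 minute treatment, with PI rechecked, would test this and limit PI drift.
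3. Harvest order or TCA exposure tracked dose, which randomizing and consistent timing would fix.

Please send your harvest order and any cell counts, and we will check PI across doses, raw areas, standard recovery and injection order. Keep the duplicates frozen unless that reveals an analytical fault, since they probably share any biological or harvest effect. If short treatments remain ambiguous, stain for Golgi PI4P.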